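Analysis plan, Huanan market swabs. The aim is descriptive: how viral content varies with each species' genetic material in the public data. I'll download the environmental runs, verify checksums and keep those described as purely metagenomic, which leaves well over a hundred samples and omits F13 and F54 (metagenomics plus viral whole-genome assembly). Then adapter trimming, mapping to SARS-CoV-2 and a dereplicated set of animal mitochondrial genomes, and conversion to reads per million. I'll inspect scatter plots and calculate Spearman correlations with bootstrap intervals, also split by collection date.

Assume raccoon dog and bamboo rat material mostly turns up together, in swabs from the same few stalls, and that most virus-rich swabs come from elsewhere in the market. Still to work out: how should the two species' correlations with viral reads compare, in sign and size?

Your Spearman coefficients respond to how swabs rank for viral reads and for each animal's mitochondrial reads. Because raccoon dog and bamboo rat material mostly occurs together, the two species rank the swabs almost identically, and their coefficients should track each other. With the virus-rich swabs mostly elsewhere, both are pushed towards zero or below, while the many tied zeros should keep them modest.

Could omitting F13 and F54 hide a positive association? They are two samples among well over a hundred, and ranking limits their influence however much virus they contain. As a rough estimate, restoring them would move a coefficient by a few hundredths, perhaps a tenth. To favour one species, they would also have to be rich in that animal and not the other. Excluding differently processed libraries is reasonable, and a rerun including them would show the effect.

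Location and collection date matter more for interpretation. Viral RNA could come from people or animals and decays differently from mitochondrial material, and reads per million depend on everything else in the swab. If neither species had been infected, you would see this pattern simply from where the stalls were. You could also see it if an earlier animal infection had been swamped by human shedding. Your descriptive aim is unaffected.

Expect the two correlations to be similar in sign and size, most likely both weakly negative, with largely overlapping bootstrap intervals. They may move towards zero within collection dates, but should move together. A small difference would not single out either species as a host, and negative values would not exclude infection.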